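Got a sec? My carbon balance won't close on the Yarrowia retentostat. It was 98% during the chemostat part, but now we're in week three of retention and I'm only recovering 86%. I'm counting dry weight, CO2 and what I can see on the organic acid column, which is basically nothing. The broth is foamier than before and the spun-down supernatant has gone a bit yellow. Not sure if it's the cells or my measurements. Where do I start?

Start with total organic carbon on the supernatant, subtracting a medium blank and residual substrate. Foam and yellowing suggest secreted or lysed material that your column misses. Test the filtrate too, since retained protein accumulates in the vessel.

- If dissolved carbon covers the gap, run a protein assay and check polyols by refractive index. Falling viability would point to lysis.
- If it doesn't, recalibrate the CO2 analyser and gas flow, and weigh the feed delivered. CO2 now dominates your balance, so small errors matter.
- If those hold, look for biomass in foam, on walls or floating after centrifugation. Measure its carbon content too, since lipid-rich Yarrowia exceeds the usual 48%.

Without a carbon analyser, COD kits give a workable estimate. Freeze supernatant and filtrate today, before adding more antifoam, which contributes carbon.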